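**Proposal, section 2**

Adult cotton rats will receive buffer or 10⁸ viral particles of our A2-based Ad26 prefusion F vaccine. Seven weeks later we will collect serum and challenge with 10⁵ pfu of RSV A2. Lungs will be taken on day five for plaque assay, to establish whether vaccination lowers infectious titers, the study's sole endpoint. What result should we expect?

**Review**

A strong vaccine facing its own strain leaves almost no responders infected. That defeats any experiment whose subjects must respond and yet go unprotected. In enhanced-disease testing of this vaccine, even tenfold more A2 fails to supply such animals and tends to add alveolitis, which is why that work combines RSV B Wash 18537 at 10⁵ pfu with only 2×10⁵ to 6×10⁵ particles.

Your endpoint, however, is the fall in titer itself, so every protected rat contributes to the answer. Expect essentially all vaccinees to seroconvert and to have few or no lung plaques, while the buffer group yields virus readily. Keep the strain, inoculum and dose as written, and compare the two groups' titers, stating the assay's detection limit.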